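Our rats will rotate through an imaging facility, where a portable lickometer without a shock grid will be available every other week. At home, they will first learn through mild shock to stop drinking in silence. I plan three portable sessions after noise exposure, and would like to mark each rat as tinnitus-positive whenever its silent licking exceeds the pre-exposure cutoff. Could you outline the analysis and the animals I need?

Add trained shams and give them the same travel, lickometer and shock-free dates. In sessions this far apart without shock, even shams exceed the baseline cutoff, so your rule risks false positives. The evidence comes from few animals, and your shams will check it. Missing shock or missing practice might be responsible.

For weeks of daily testing, you would keep mild, capped, intermittent shock, which many rats' tinnitus-like licking survives. Your few spaced sessions are workable without it. Use the cutoff only if shams stay within it. Otherwise, judge each exposed rat against the time-matched sham range.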